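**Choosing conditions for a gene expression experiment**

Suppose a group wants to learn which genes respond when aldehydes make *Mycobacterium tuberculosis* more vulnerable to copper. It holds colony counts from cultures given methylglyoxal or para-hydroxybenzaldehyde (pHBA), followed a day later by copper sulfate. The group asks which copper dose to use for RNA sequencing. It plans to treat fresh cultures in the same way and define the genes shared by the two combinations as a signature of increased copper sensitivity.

A survival count reflects when the aldehyde was added as well as which aldehyde it was. Methylglyoxal sensitizes cells when it accompanies copper, but protects them when it comes first. By contrast, pHBA sensitizes when it comes 24 hours first, and seems to protect when it accompanies copper. Their apparent common target, the metallothionein MymT, does not predict this difference.

The proposed signature would thus probably mix sensitized cultures with protected ones. The group must settle each compound's schedule before choosing a dose.

First, prepare washed, declumped cells in Sauton's medium at an OD580 of 0.08, using about 200 µL per well. Assign each aldehyde an early arm, dosed on day −1, and a simultaneous arm, dosed on day 0. Use 1.2 mM pHBA and a freshly diluted methylglyoxal dose known to be harmless alone.

Next, add CuSO4 on day 0 at several concentrations around 30 µM. Provide every arm with untreated, aldehyde-only and copper-only controls matched for time in medium. Incubate for 10 days at 37°C, then plate from undiluted to roughly 10⁻⁶. For every arm and dose, calculate:

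I = log10(combination / aldehyde only) − log10(copper only / untreated)

Sensitization makes I negative, while protection makes it positive. Counts below the detection limit supply only bounds.

Finally, select conditions in which I is negative across independent experiments, aldehyde alone has no effect, and copper alone leaves countable survivors. Expect these to be early pHBA and simultaneous methylglyoxal. Collect RNA on those schedules, label samples accordingly, and carry a copper series with parallel survival plates, because the partially lethal dose varies between runs.

These expectations rest on one laboratory strain background in culture. Protection has been neither quantified nor explained, and the resulting signature should not be assumed to describe infection.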